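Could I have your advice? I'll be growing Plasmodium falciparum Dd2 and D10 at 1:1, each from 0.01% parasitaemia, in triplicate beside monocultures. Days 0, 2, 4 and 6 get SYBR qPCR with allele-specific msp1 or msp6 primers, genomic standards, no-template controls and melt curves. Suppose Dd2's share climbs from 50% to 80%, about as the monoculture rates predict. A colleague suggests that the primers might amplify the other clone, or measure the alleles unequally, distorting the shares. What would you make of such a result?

Let's put the result on the board as a ratio. Going from 50% to 80% takes Dd2:D10 from 1:1 to 4:1. Over roughly three cycles, that is about a 1.6-fold advantage per cycle, so any artefact has to manufacture a fourfold change.

Suppose first that we measure the alleles unequally. If the Dd2 assay reads twice too high, it does so on every day, and the factor cancels when we divide the final ratio by the starting one. We would also see about 67% on day 0 instead of 50%. Unequal amplification efficiencies are subtler, because the bias can drift as template increases. But each assay's genomic standard curve corrects for that, provided our samples fall within its range. We would need a large, uncorrected slope error to generate the whole shift.

Now suppose the primers amplify the other clone. Modest cross-reaction makes the two signals more alike, which tends to flatten the change. These genes have very divergent allelic types, so we expect little of it, and even 1% would move an 80% share by less than a percentage point. No-template controls cannot test this, but we already have the right material: we run each primer pair on the opposite monoculture's DNA.

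Then we look at the monocultures. They predict about the same shift, and cross-amplification cannot contribute there because the other clone is absent. They could share a calibration error with the mixture, but that brings us back to a slope error that the standards should reveal.

So I would accept the result as Dd2 outgrowing D10 by about 1.6-fold per 48 hours under these conditions. Since their separate growth rates account for the change, we have no reason to invoke suppression or facilitation between the clones. Your colleague's concerns might move the exact percentages slightly, but they are very unlikely to explain the trend.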